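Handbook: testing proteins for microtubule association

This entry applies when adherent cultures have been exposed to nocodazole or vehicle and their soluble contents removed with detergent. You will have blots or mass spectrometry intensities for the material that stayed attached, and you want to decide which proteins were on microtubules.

It is customary to attribute the whole drug response to microtubules, but other insoluble structures respond as well. Nocodazole lowers retained tubulin while raising dynein, dynactin, BICD2 and LIS1, seemingly through recruitment to the detergent-resistant nuclear envelope.

1. Verify that tubulin and MAP4 or EML4 decrease, because this shows that microtubules and their binders were removed.
2. Match loading without reference to dynein or its partners, because their increase would make steady proteins look depleted.
3. Compute normalised log2(drug/vehicle) across replicates and treat it as net redistribution, because gains elsewhere offset losses from microtubules.
4. Follow up negative values as possible binders and positive values as possible relocations. Give extra weight to complexes moving together, since chance explains them less easily.
5. Image both treatments before and after extraction, since a band carries no location. For increases, inspect the nuclear edge first.
6. Never exclude binding because a signal fails to fall, since relocation can mask it and weak binders wash out.
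7. Check each new cell line, because the fractionation pattern was established in only one.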